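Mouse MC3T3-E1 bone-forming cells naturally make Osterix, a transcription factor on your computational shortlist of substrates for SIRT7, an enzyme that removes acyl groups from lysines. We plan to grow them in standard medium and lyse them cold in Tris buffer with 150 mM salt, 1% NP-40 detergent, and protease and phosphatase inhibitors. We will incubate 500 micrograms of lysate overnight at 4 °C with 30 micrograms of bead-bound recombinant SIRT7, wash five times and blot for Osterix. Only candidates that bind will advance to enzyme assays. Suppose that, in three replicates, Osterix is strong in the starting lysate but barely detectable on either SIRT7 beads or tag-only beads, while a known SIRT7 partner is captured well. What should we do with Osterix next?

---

Strong Osterix in the input rules out poor expression or failed extraction, and good capture of a known partner shows that the immobilized SIRT7 can bind protein in this buffer. A shortage of bait is also unlikely, since 30 micrograms is hundreds of picomoles, far more than the amount of one transcription factor in 500 micrograms of lysate. The pull-down therefore works, although the known partner may bind quite differently from a substrate.

Recognition of a substrate can depend on the acylated lysine itself, and the input blot reports only total Osterix. In standard medium, the cells' own deacylases, including SIRT7, remain active and may keep the modified fraction small. Protease and phosphatase inhibitors do not protect acyl groups. Lysis dilutes the NAD+ that sirtuins need, but zinc-dependent deacylases require no such cosubstrate and can keep working slowly through a cold overnight incubation. Abundant Osterix could therefore include very little of the form that SIRT7 recognizes, while a partner that binds regardless of acylation would still be captured well.

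Even properly modified Osterix might be lost during washing. Enzymes must release what they act on, and many hold substrates for only seconds. A complex with a half-life of one minute would retain about a thousandth of its material after ten minutes of washes. Three replicates would repeat both this loss and any lack of acylation, so their agreement cannot exclude a real substrate.

Osterix should stay on the shortlist as unresolved and advance to an enzyme assay despite the binding rule. The risk of a false negative is substantial, although whether Osterix is truly a substrate remains open. Isolate it from cells treated and lysed with deacylase inhibitors, such as nicotinamide and trichostatin A, and confirm that it is acylated. Then wash out the inhibitors and let NAD+-dependent removal of those groups by SIRT7 decide its place.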